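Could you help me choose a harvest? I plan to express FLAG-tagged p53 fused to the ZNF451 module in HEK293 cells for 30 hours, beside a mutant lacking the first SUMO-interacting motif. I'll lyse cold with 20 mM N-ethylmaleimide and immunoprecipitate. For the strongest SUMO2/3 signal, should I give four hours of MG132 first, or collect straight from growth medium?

Most people would worry about SUMO proteases in the lysate, but your N-ethylmaleimide covers that. My concern is a treatment that reaches every protein drawing on a common stock, since whatever the others hold is unavailable to yours. Cells given extra cystine transporter, for instance, tend to import less than its abundance predicts, probably because other transporters claim the partner it needs to reach the surface.

Here, proteins spared by the proteasome hold on to SUMO2/3. MG132 can therefore weaken your fusion's modification, probably by depleting the free pool, and cost you the signal you wanted.

Collect untreated cells. Because laboratories disagree, check a spare well with 20 µM MG132 for four hours, and adopt the drug only if SUMO2/3 divided by FLAG rises. Also mutate the second motif in your control, as losing just the first can leave activity in cells.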